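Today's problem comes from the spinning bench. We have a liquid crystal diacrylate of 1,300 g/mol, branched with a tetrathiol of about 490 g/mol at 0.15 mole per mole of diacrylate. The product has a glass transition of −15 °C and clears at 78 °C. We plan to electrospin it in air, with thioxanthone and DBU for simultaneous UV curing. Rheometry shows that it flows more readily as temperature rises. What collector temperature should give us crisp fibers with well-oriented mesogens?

Many of you will say cold, and generic activation energies might back you up. Yet they can point the wrong way. Ask what actually makes this fiber solid. At ordinary collector temperatures it cannot become a glass, so everything depends on how soon it gels. My answer is to start near 50 °C, comfortably under our uncured clearing point. Warmth can improve both definition and orientation, presumably because livelier chain ends, quicker propagation and reduced oxygen inhibition let curing win the race.

Let us set up the run. Infrared heating brings the drum surface to temperature while the enclosure stays at about 26 °C. We set the surface speed near 8 m/s and the 365 nm source to 0.4 W/cm². We are generous with initiator, using thioxanthone at 8–16% of the oligomer's mass and DBU at 12–20%.

Why did we branch the material? Long linear chains would spin too, but they would carry fewer reactive ends. Our branching ratio R is twice 0.15, or 0.30, safely within the limit of 0.5. We first dissolve it at around 0.3 g/mL in chloroform.

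Now work out the theoretical crosslink density, (4 − 3R)/(2Mn + RM), inserting 1,300 for Mn and 490 for M. You get 3.1 divided by 2,747, or about 1.1 mmol/g. That is a reasonable place to begin, between networks too loose to remember alignment and networks too tight to move. Bracket it with other precursor lengths, giving shorter ones extra branching and a more concentrated solution.

Finally, test my advice. It has narrow, qualitative support, establishes no optimum, and has not been checked against chilling. Since cure is difficult to follow during spinning, collect with and without heat. Dichloromethane washing comes first. Electron microscopy then tells you whether fibers stayed separate, and polarized microscopy tells you whether mesogens stayed aligned. You need both answers. Finish with X-ray scattering and load-free temperature cycles, and if the mats disappoint, investigate sluggish curing first.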